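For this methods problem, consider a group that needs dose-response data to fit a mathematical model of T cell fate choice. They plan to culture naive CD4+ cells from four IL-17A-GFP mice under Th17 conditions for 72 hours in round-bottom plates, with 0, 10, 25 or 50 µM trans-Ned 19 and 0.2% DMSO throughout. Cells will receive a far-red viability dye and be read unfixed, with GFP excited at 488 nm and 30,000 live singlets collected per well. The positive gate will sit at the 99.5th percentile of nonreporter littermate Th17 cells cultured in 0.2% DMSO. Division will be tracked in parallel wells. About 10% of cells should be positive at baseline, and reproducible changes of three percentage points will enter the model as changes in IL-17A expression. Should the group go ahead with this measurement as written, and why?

Let's ask what else could move three percent of our cells across that gate. Counting noise won't, since the standard error is √(0.1 × 0.9/30,000), or about 0.17 percentage points, and four mice let us judge reproducibility. DMSO is matched, dead cells are excluded, and division is tracked. We aren't fixing the GFP, and a far-red dye should barely spill into its channel.

That leaves the gate itself. We set it on untreated cells, so we're assuming that background green fluorescence stays the same at every dose. But Ned 19 is itself fluorescent and labels acidic compartments in live cells. It is excited mainly in the ultraviolet, which makes 488 nm reassuring. Still, that doesn't tell us what cells look like after 72 hours in up to 50 µM. Accumulated compound might give a weak signal, or disturbed lysosomes might raise autofluorescence.

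Would a modest shift matter? With 90% of cells negative, we'd need only another 3/90, or about 3.3%, of them to cross the threshold. Dim reporter cells just below it would make that easier. Such an artifact could rise smoothly with dose and repeat in all four mice, so our model would accept it as induction, or underestimate real suppression. Nothing in the present design would separate the two.

So we should go ahead with one change. We'll culture the nonreporter littermate cells at every Ned 19 dose for the same 72 hours, handle them identically, and set each dose's gate on its matched control. If the background moves, we'll also need to account for that shift when comparing dim positives. This costs only a few wells of cells we're already preparing.

I'd expect any shift to be small, but I can't be confident it's below three points at 50 µM. If the controls overlap, we can use the original gate.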